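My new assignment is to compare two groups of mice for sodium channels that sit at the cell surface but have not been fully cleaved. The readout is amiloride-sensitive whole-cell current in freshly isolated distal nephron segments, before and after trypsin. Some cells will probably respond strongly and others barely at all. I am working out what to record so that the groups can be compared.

Giving sluggish cells extra time would mislead me. Connecting tubule and collecting duct currents can climb unaided, whereas trypsin's effect wanes after roughly 3–5 minutes. What I need is one deadline for everybody. While repeatedly removing and restoring amiloride, I'll divide the sensitive current three minutes after the switch by that one minute before it. From this I'll take away the average ratio of sham-switched cells, matched for segment, group and time. That deadline isn't widely validated, so a few preliminary time courses should confirm it before I commit.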